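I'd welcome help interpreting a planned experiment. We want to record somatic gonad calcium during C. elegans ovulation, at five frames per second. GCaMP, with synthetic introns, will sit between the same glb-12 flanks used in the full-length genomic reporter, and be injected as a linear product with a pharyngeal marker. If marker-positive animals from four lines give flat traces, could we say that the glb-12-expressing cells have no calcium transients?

Your design assumes that a gene's expression pattern will survive replacement of everything between its start and stop codons. That stretch can contain tissue-specific regulatory DNA, however, and without it a detector may never be made where you are looking. Background fluorescence gives a very convincing flat trace.

In your case, GCaMP displaces the native introns that the genomic reporter retains. Because this sensor is dim at rest, its absence would be easy to mistake for quiet cells. All four lines would share the omission, so their agreement wouldn't support your claim.

Somatic gonad expression from the glb-12 flanks requires those introns, and synthetic introns don't meet the requirement. You can restore them in the injection mix, probably because the pieces assemble into an array that puts enhancers within reach of the promoter.

Amplify and purify three short genomic fragments: intron 1, introns 2 with 3, and intron 4. Co-inject each at 2–6 ng/µL with your existing cassette at 50 ng/µL. Inspect at least ten animals from several lines alongside the genomic reporter, and analyse traces only from animals with unmistakable sensor expression in the somatic gonad.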